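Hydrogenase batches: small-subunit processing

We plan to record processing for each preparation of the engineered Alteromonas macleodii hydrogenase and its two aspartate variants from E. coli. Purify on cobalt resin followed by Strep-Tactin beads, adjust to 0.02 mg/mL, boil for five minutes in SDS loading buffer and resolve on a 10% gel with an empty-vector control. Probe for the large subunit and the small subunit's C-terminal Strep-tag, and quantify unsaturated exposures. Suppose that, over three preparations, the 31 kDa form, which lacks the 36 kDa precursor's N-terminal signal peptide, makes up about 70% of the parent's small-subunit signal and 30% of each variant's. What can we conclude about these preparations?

Let's draw the two forms of the small subunit. The precursor runs at 36 kDa, and removing its N-terminal signal peptide leaves 31 kDa. The Strep-tag sits at the other end, so both forms carry one copy and both can be captured and detected. Boiling in SDS removes differences in folding, and a 10% gel can separate these sizes. Because we compare two unsaturated bands within a lane, small loading differences cancel.

We might worry that the two forms transfer or stain unequally. But the processed-to-precursor ratio is about 2.3 for the parent and 0.43 for the variants, a difference of more than fivefold. Any bias between such similar polypeptides should be modest and shared across lanes, so it could nudge the percentages without creating that contrast. The empty-vector lane checks for host bands at those positions.

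We should also ask whether purification changes the mixture. Two affinity steps could favour certain assembled forms, and an exposed signal peptide could be trimmed during handling. That would matter if we were claiming a processing rate inside the cell. Here we want to know what is in the purified material, and we are measuring exactly that. A discrete band of the expected size, in consistent proportions over three identically handled preparations, gives us little reason to suspect haphazard degradation.

So we can conclude that the parent preparations contain mostly processed small subunit, about 70%, while both variants contain mostly precursor, with only about 30% processed. At equal total small subunit, the variants supply a little under half as much processed form. That is consistent with the substitutions reducing maturation or export-linked cleavage, although the blot doesn't identify the step or tell us which form is active. We should record these fractions with each batch and keep them alongside any activity comparison.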